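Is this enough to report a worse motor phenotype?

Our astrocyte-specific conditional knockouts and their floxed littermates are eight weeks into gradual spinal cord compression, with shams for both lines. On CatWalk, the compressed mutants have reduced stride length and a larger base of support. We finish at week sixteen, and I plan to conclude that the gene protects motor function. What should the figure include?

Base the motor ranking on endpoint swimming and rotarod, and start measuring pain sensitivity now. Mutants could be stronger but sorer, and their guarded walking would give you the opposite conclusion.

Every two weeks, alongside CatWalk, let all groups settle for an hour, apply a 0.4 g filament ten times to each paw, and tally responses. Take the mean of three tail flick latencies too. Future cohorts need preoperative testing, with mice exceeding two baseline withdrawals omitted from pain analyses.

At sixteen weeks, measure speed during uninterrupted, wall-free swims in 25–30°C water, where tender paws bear little weight. Only at this stage introduce the rod, as a precaution against rehabilitating the animals. Give five daily half-hour sessions at low speed, then average three runs accelerating from 3.5 to 35 rpm, stopping at 500 seconds. If every sham hits that ceiling, use sham swim speeds to look for inherent genotype differences.

Plot sham-relative performance, sensitivity and gait separately. Your conclusion is supported if mutants also swim slower and fall sooner. If they outperform littermates while hypersensitive, suspect guarding. Direct evidence for that explanation is slim, so see whether non-sedating pain relief restores their stride.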